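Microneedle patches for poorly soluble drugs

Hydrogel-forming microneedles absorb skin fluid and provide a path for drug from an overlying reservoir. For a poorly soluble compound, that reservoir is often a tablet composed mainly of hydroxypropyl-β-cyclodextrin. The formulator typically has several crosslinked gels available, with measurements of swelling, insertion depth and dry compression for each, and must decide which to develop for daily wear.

The important detail is the tablet's high cyclodextrin content. On dissolving, it bathes the gel in concentrated excipient, a condition absent from routine mechanical testing. Gantrez S-97/PEG containing sodium carbonate can pass those tests yet leave needle tips in skin by 24 hours. Citric-acid-crosslinked PVA/PVP can withstand the same exposure, and its lower swelling need not reduce delivery. Omitting the cyclodextrin may abolish measurable permeation, so the gel is the component to change.

Selection therefore proceeds on the assembled patch.

1. Begin with PVA/PVP. Combine 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water, all by weight. Cast and dry the arrays, then cure them at 130 °C for three hours.
2. Keep every candidate in skin, beneath its intended reservoir, for the complete wear period.
3. In parallel, use tablets in which glucose takes the place of cyclodextrin. Because glucose mimics the subunits without forming inclusion complexes, it helps distinguish an excipient effect from damage caused by swelling or removal.
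4. View the array and application site under magnification before cleaning either. Regard anything lodged in a pore as a possible tip until the corresponding needle has been checked.
5. Express tip loss for each replicate as 100 × needles missing tips / needles originally present.
6. Require intact removal before comparing permeation. Loss restricted to cyclodextrin tablets points to an unsuitable gel. Loss shared by the controls points to curing, swelling or handling.

Knowledge of this failure is narrow and qualitative. Its extent, timing and mechanism remain unsettled, and it is known only for tablets of roughly three-quarters cyclodextrin or more. Lower loadings, other cyclodextrins, carbonate-free gels and shorter wear each require their own test by the procedure above. Dissolving microneedles are exempt from the concern, since they are designed to remain in the skin.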